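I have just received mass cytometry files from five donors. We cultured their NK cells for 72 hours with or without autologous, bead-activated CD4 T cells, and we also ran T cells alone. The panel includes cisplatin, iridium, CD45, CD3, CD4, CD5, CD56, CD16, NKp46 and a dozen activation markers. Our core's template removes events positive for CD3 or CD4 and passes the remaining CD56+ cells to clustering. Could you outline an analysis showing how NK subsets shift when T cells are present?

Replace the template's lineage exclusion before you cluster anything. During contact with activated T cells, NK cells can acquire surface CD3 and become dim for CD4. A metal-tagged antibody detects borrowed protein just as a fluorescent one does. The template could therefore delete a major NK cluster from the co-cultures alone, probably one enriched for cells that received help.

1. Remove calibration beads and cisplatin-high dead cells. Gate singlets tightly using iridium and event length, since this instrument has no light scatter to reveal doublets.
2. Select CD56+ events that express NKp46 or CD16. CD56 alone lets in some activated T cells, and insisting on CD16 loses some NK cells. Use the T-only files to see how many T cells get through.
3. Only now display CD3 against CD4. Retain negative and dim events, and remove those that match the T cells in the same sample. This boundary matters most, because one taken from NK-only files would cut through real NK cells. Treat events bright for both lineages as likely conjugates.
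4. Apply this logic to every condition, then cluster on NK and activation markers. Overlay CD3, CD4 and CD5 afterwards, and do not discard a cluster for dim staining. CD5 may be transferred too.
5. Compare cluster frequencies within each donor, using all retained NK cells as the denominator.
6. Run the original template alongside, and report 1 − (strict count/inclusive count) per donor to show the fraction it would have lost.

The evidence is limited. CD3 transfer has been seen directly, whereas CD4 transfer is inferred, and this marker-only gate needs checking in your cultures. Next time, disperse the cells with EDTA and run a parallel fluorescence sample whose NK cells were dyed before mixing. If dim and bright events overlap, sort the dim cells from that sample and confirm under a microscope that they are single.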